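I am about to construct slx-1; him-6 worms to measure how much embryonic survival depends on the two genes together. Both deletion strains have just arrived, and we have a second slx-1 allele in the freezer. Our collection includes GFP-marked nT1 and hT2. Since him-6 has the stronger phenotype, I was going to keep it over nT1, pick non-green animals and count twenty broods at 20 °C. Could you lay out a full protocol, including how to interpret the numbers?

Change the stock design: balance slx-1 over hT2 and keep him-6 homozygous. Doubles derived from him-6/nT1 can give no viable progeny even though they no longer carry nT1, whereas the hT2 route gives roughly one hatched egg in six. Extra broods cannot expose this bias, because all the mothers share one stock history.

1. Outcross each mutation at least four times, and build slx-1/hT2; him-6. Freeze it early, because him-6 destabilizes the genome.

2. Pick non-green L4 hermaphrodites from green mothers onto individual plates. Use only these first-generation homozygotes, since viability fluctuates later. Set up wild type and both single mutants alongside them.

3. Transfer the mothers daily until laying ends. Count the eggs, score hatching at least a day later, and divide hatched eggs by eggs laid for each brood.

4. Multiply the single-mutant viabilities to obtain the expectation under independence. With a little over 0.8 for slx-1 and a little over 0.4 for him-6, that is just above a third. A double-mutant value clearly below your own product indicates a synthetic reduction.

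5. Separately, try growing the doubles without a balancer for several generations, and genotype the survivors. A continuing line is direct evidence against complete lethality.

6. Repeat with your second slx-1 allele to make a background suppressor less likely.

If nothing hatches, rebuild with a different balancer or recover doubles from unbalanced heterozygotes by genotyping. Until then, report only that homozygotes from this stock gave no hatching, name the balancer, and state that it may contribute. If routes disagree, report both and favor the one supported by propagation and the second allele.

The cause of the balancer difference is unknown, direct comparisons are scarce, and genetic background has not been fully excluded. Nor is hT2 guaranteed to be neutral, so keep steps 5 and 6 even if your numbers look as expected.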